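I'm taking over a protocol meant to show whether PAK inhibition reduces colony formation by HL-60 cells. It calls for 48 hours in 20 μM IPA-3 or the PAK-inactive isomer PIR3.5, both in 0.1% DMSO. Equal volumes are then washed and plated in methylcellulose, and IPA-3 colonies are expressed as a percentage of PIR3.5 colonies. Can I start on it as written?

Unequal solvent would be the first thing anyone queried, but both arms get the same DMSO.

What bothers me is that my only denominator comes from a treated culture. If a reference travels in the same direction as the test, and farther, the answer changes sign. Tension sensors can do this: a version built to feel no force can read as more stretched than the working one, possibly because its shape is altered.

PIR3.5 is my force-free version. At this dose and duration it can kill most HL-60 cells, many more than IPA-3. I haven't got colony data, but I suspect IPA-3 would appear to promote growth.

So it isn't ready. The isomer has to be validated for each line, and I'll compare both compounds with DMSO at 5, 10 and 20 μM, checking viability before plating. If PIR3.5 kills, I'll normalise to DMSO and test PAK's role by depletion and an unrelated inhibitor, since that failure can't tell me how IPA-3 acts. I'll also fix the starting density, which can affect uptake, and check exposure through IPA-3's fluorescence at one hour.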